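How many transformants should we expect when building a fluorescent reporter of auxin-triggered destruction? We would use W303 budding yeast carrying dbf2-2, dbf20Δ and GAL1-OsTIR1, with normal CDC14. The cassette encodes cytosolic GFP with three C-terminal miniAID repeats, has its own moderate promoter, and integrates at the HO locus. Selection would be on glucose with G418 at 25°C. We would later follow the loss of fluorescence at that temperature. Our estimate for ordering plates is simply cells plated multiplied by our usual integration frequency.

A colony requires integration followed by survival, so expected colonies equal N × f × s, where N is cells plated, f is integration frequency and s is the construct's relative survival.

In W303 dbf20Δ cells, fusing miniAID to the C terminus of Dbf2-2 makes s essentially zero without induction, mainly because too little Cdc14 leaves the nucleolus. That construction needs the rescuing allele CDC14-TAB6-1.

Your degron sits on GFP, leaving Dbf2-2 untouched, so that loss does not apply. Take s as about one, plan for N × f colonies, and transform directly.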